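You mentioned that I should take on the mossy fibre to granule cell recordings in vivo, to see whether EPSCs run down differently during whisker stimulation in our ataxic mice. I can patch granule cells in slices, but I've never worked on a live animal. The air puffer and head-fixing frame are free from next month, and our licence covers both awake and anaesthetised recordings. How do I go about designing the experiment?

Start with anaesthetised wild types, and add the mutants once you can routinely hold cells for ten minutes. Allow two or three months to get there.

1. Get supervised surgical training now. Use mice of about four to six weeks, if the phenotype is present by then, with ketamine-xylazine (about 100/10 mg/kg) and body temperature at 37°C.
2. Make a small craniotomy over crus I/II and find the ipsilateral whisker response with field recordings. Agarose helps damp pulsation.
3. Patch blind with 6 to 8 MΩ pipettes, recognising granule cells by their tiny capacitance and high input resistance. Hold at −70 mV and reject cells whose series resistance drifts over 20%.
4. Record spontaneous EPSCs, then twenty repeats each of 50 ms and 500 ms puffs, five seconds apart. Add paired puffs for recovery, and aim some away to control for the hiss.
5. Compare amplitudes by position in the burst at matched intervals, because altered mossy fibre firing can mimic altered depression. Several fibres feed each cell, so check any difference with single-fibre stimulation in slices.
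6. Use littermates, blind to genotype. Budget for about one good cell per mouse and six to ten mice per group, refining that after the pilot.

Move to habituated awake mice afterwards if anaesthesia weakens the bursts or you suspect the defect depends on movement.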